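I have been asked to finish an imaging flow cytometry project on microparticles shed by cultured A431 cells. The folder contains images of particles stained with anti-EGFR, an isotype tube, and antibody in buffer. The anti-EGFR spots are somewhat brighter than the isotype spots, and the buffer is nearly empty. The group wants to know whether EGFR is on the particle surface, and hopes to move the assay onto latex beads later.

A picture shows me where antibody sits, but not why it bound. Particles without EGFR could hold this antibody more strongly than the isotype, and the buffer tube has no membranes to reveal that.

What I need most is microparticles from cells lacking EGFR. I will confirm that two lymphoid lines are negative, then harvest them and A431 identically in serum-free medium. Equal amounts of particles will get the same filtered, titrated conjugate at one concentration, with identical imaging settings.

My estimate of specific signal is A431 particle intensity minus negative particle intensity. It must consistently exceed the scatter among negative preparations. Otherwise I will write "no specific staining detected", remembering that dim vesicles can escape the camera.

For the bead version, I must also try each antibody on blocked beads without particles, because labs disagree about whether blocking is enough. If those beads still stain, I will try labelling and washing the particles before coupling. The EGFR-negative particles go through whichever order I choose.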